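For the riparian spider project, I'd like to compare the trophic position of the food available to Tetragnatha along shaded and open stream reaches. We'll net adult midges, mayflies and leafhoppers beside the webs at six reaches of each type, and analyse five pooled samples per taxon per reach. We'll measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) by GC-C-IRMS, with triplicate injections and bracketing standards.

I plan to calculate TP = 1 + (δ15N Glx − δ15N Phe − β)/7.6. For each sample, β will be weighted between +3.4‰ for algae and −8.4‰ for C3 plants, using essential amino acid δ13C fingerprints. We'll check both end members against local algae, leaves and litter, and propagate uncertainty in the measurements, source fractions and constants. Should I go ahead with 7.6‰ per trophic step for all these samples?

The 7.6‰ step arises because glutamic acid exchanges nitrogen extensively during metabolism, while dietary phenylalanine passes through nearly unchanged. The step can shrink with very protein-rich diets or different ways of excreting nitrogen, and that error accumulates up a long food chain. Your samples are insects near the base of the web, so I would expect little trouble from either cause.

A bigger threat would be shaded reaches running on leaf litter and open reaches on algae. Your two β values differ by 11.8‰, or about one and a half trophic steps, so a change of source could easily pass for a change of position. Weighting β for each sample against local end members deals with that. Metamorphosis might shift the values somewhat, but you are comparing adults of the same groups in both reach types, so much of any shift should cancel. Microbial processing of detritus may lift midges and mayflies above 2, but that reflects a real trophic transfer and is no reason to alter the divisor.

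The leafhoppers are less straightforward. Sap is poor in essential amino acids, and sap feeders obtain much of their supply from bacterial symbionts. Their carbon fingerprints may therefore resemble neither leaves nor algae, and a model offered only those sources could assign them an algal share they never ate. A spurious share of 20% would lower their estimated position by about 0.3. Symbionts could also shift phenylalanine nitrogen, though I am less sure how far. Both risks mainly concern the baseline, and because leafhoppers are herbivores, you know what answer they should give.

So yes, go ahead with 7.6‰ throughout, with its uncertainty propagated as planned. I am fairly confident it suits this comparison. For the leafhoppers, fix β at the local plant value instead of using their fingerprints, and read any consistent departure from 2 as a likely physiological offset rather than a difference in trophic position.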